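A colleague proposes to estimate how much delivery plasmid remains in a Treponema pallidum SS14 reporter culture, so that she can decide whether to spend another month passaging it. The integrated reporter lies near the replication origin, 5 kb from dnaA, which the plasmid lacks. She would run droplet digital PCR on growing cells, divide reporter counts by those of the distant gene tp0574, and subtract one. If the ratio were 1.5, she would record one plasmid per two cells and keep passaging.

That subtraction could create plasmid on paper. In SS14, one integrated copy here already reads about one-third to two-thirds high against tp0574. She should divide by dnaA, which removes most of the surplus. At equal DNA input, calculate λ_reporter/λ_dnaA, where λ = −ln(negative droplets/total droplets). Compare this with the native insertion site measured against dnaA in replicate, similarly harvested wild type. Test directly for plasmid backbone and confirm the locus by sequencing. If the ratio fits the wild-type range, backbone is absent and the locus is correct, skip the extra month.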